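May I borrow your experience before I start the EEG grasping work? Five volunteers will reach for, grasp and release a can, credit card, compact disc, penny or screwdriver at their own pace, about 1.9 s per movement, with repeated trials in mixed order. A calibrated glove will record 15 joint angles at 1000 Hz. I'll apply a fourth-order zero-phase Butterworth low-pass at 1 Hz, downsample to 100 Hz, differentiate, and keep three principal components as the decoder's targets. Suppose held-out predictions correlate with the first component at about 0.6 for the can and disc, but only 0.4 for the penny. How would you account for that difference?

I'd start with what the first component represents. It captures the most variance across all the grasps, so it will probably be the fingers opening and closing together. A can or disc calls for a wide opening of the whole hand, whereas a penny needs a small pinch, mostly of thumb and index finger, which should project less strongly onto that component.

Could the 1 Hz filter be responsible? It does remove quick fingertip adjustments, and a pinch may have more of those. But you score predictions against the filtered target, so the removed motion never counts as prediction error. The main opening and closing over 1.9 s lies at roughly 0.5 to 1 Hz and survives in smoothed form for every object. The filter limits your claim to slow hand shaping, but I wouldn't expect it to create this ranking by itself.

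Now consider the sizes. Correlation depends on how large the predictable movement is relative to the error. A correlation of 0.6 corresponds to a signal-to-error amplitude ratio of about 0.75, and 0.4 to about 0.44. With similar errors across objects, the penny would need only about 60% as much movement along that component, which is quite plausible. Plotting the component's amplitude by object will show whether that holds.

Most likely, then, the penny grasp uses less of the whole-hand opening and closing pattern, leaving a smaller signal to predict against much the same noise.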